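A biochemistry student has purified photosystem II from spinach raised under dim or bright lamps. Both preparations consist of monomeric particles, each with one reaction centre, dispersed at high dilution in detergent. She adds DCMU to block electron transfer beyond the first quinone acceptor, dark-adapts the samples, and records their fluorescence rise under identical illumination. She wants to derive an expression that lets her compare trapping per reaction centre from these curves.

Each trapped excitation closes one centre, and DCMU prevents rapid reopening. If open centres trap at a constant rate k, the closed fraction follows dB/dt = k(1 − B). Its initial slope is therefore the trapping rate she wants.

Does fluorescence track B? In intact membranes, closed centres can pass excitation to open neighbours, so relative variable fluorescence becomes V = B/[1 + C(1 − B)], where C measures curvature. Slope-based fluxes then need multiplying by 1 + C, a factor that can vary with growth light. These particles, however, are dilute monomers. They have no neighbouring centre to receive excitation, so C is zero and V = B, however the spinach was grown.

The usual calculation follows. From the readings at 50 and 300 µs and the maximum Fm, the slope per millisecond is approximately M0 = 4(F300 − F50)/(Fm − F50). Dividing by the relative height at 2 ms, VJ = (FJ − F50)/(Fm − F50), gives TR/RC = M0/VJ, with VJ near one under DCMU. She can compare this directly across replicate preparations.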